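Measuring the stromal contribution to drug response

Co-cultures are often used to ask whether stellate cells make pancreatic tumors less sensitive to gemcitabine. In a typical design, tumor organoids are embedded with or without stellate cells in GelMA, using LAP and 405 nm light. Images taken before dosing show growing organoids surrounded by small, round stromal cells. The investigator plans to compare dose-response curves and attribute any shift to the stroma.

This comparison requires living stroma, which organoid growth does not guarantee. Photocrosslinking mild enough for tumor cells can kill stellate cells, apparently by generating radicals. Overlapping curves might then be read as evidence that stroma has no effect, when much of it died before the drug arrived.

The stellate cells should therefore be protected beforehand. They are incubated for two hours at 37 °C with 5 mM neutralized N-acetylcysteine, a glutathione precursor, then washed three times in PBS and harvested. Washing matters because free antioxidant can inhibit polymerization. The organoids need no pretreatment. Both are combined in 10% GelMA with 0.1 mg/mL LAP and promptly given a starting dose of 660 mJ/cm².

Spare gels, made with and without pretreatment, are stained for live and dead cells before any drug result is interpreted. Protected stellate cells should interconnect within seven days, whereas persistent roundness warrants suspicion of death. Because protection is incomplete and its duration beyond a week is unknown, stromal viability should also be confirmed in drug-free gels at the assay endpoint.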